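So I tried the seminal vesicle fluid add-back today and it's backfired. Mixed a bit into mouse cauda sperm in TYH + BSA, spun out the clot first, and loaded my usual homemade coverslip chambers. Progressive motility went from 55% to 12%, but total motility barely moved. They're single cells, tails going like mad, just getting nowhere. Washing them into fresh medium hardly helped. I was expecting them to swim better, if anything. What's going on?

My best bet is that their heads are stuck to the glass. Ejaculated mouse sperm stick even in BSA, probably because accessory gland secretions alter their surface, and your add-back may have done the same. Such a coating can survive washing, and tethered cells still count as motile.

Put the same treated sample in your chamber and in a deep, warm drop under oil, focusing well above the bottom. Run untreated sperm alongside.

- If they swim in the drop but pivot on a fixed point in the chamber, it's adhesion. Tethered heads also stay put when you wick medium through. Don't rely on a BSA block. Try dipping both glass surfaces in molten 0.5 to 1% agarose and drying to a thin film, or use poly-HEMA if that fails. Add 100 µm spacers and rehydrate with warm medium. Test the coating on freshly treated sperm, aiming for about 10% attached or less with tails still beating normally.
- If sperm and nearby debris seem held together above the surface, the fluid has probably gelled again after spinning. Let it finish clotting, spin again and use less.
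- If they tumble freely with deep, asymmetric bends, consider hyperactivation. This is less likely because vesicle fluid generally suppresses capacitation, but you can check by adding it before the sperm have capacitated.

Next time, try final dilutions of 1:1,000, 1:100 and 1:10 with a medium-only control, record promptly after loading, and note the fraction attached. If sticking persists, score them in deep drops. I wouldn't conclude that the fluid harms swimming until you've seen them clear of the glass.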